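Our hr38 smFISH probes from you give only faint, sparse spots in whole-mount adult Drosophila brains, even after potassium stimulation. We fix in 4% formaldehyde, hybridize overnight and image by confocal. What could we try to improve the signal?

The likeliest problem is poor probe penetration. Run a housekeeping probe alongside: if it is also faint, especially at depth, start with steps 1 to 3. If it is bright, go to step 4.

1. Limit fixation to 20 to 30 minutes, then permeabilize with 0.5% Triton X-100 and overnight 70% ethanol, keeping everything RNase-free.
2. Hybridize for 24 to 48 hours at 37°C in 10% formamide (for standard 20-mers), trying double the probe concentration.
3. Use a high-NA oil objective, matched antifade mountant and slow scanning.
4. Stimulate for a full 90 minutes before fixing, since potassium induces hr38 mRNA slowly and spots may still be sparse at an hour. Check sister brains by qPCR against time-matched saline controls.

If induction and the control both look good, send us the images and lot number so we can review isoform coverage and discuss HCR amplification.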